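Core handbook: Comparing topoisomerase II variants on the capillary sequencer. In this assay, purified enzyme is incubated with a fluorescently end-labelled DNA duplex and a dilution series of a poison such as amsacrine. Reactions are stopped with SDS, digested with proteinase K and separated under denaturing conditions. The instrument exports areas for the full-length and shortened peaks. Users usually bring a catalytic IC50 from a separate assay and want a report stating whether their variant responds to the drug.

The usual approach is to scale each dose series from 0 to 100% and compare the half-maximal cleavage concentration (CC50) and IC50 with wild type, but this discards the amount of DNA broken. A resistant variant with hardly any drug-induced cleavage can have a lower CC50 than wild type. Its IC50 can be normal too, because the drug may block turnover without trapping many complexes.

1. Run both enzymes to drug saturation at matched enzyme and duplex concentrations, and verify their drug-free activity. An inactive preparation also gives small product peaks.

2. Calculate percent cleavage as 100 × product peak area / (product + full-length peak area). This corrects for injection differences while preserving the height of the response. Keep all peaks within the detector's linear range.

3. Include a no-drug reaction for each enzyme. Variants can differ in spontaneous cleavage, which must not count as a drug effect.

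4. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), with c as drug concentration and h as the Hill slope. A is the net maximal cleavage, which scaling would have removed.

5. Put A(variant)/A(wild type) and its replicate uncertainty at the top of the report. Flag CC50 as unreliable when A is small, because an almost flat curve has no well-defined midpoint.

6. Report "sensitive" only if height and potency both hold up. A markedly lower A or higher CC50 supports biochemical resistance. Fivefold is a rough guide to a marked loss of height, without being a validated threshold, and lesser losses are partial responses. Normal midpoints without peak areas mean "undetermined".

7. Recommend confirmation in otherwise identical cells, since the supporting evidence covers only a few bacterial enzymes and two drug classes. A second sensitive target may conceal resistance there.

Do not use this criterion for purely catalytic inhibitors, which do not act by trapping breaks.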